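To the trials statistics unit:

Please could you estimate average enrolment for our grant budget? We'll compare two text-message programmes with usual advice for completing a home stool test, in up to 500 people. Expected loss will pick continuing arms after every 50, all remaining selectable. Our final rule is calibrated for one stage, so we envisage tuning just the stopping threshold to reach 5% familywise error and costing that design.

Your estimate would depend on a second adaptive choice, namely which groups keep being measured. Abandoning measurement of something that looks certain, while still using its value, can turn early luck into a final verdict.

Here a fortunate programme or an unfortunate advice group could be fixed at about seventeen people. False positives could rise, and you might budget for a design that needs a longer opening stage.

Expected-loss dropping can breach the error target even at a fixed total with an unchanged decision rule, probably for this reason. We'll therefore hold enrolment at 500 and enlarge the first stage in fifties until simulated null error meets 5%. After checking power, we'll choose the largest stopping threshold that meets both targets, and report average enrolment from fresh null and alternative simulations.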